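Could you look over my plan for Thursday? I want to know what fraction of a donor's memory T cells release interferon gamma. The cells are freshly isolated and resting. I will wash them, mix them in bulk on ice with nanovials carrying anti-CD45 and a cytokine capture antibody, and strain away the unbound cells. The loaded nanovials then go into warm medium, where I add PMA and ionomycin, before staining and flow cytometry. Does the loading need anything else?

Most people would simply load cold, strain, stimulate and stain, and that is the right plan here.

Bulk loading causes trouble when cells arrive already secreting. Plasma cells, for example, release some IgG even on ice, and it sticks to their neighbors' nanovials, so non-secretors look positive. For those cells you would add soluble anti-IgG at about 25 µg/mL before mixing and wash it out before warming.

Your T cells are resting, and they first meet the stimulus after loading and straining. They release essentially no interferon gamma while crowded together, so a soluble blocker would have nothing to intercept.

Go ahead and load on ice for an hour, rinse on the strainer, and resuspend in plenty of warm medium with the stimulus. Allow a few hours, since the cells must first make the cytokine, and choose the exact duration with a short time course. Stain on ice, gate on nanovials holding one live cell, and set the positive threshold from an unstimulated aliquot handled alongside.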